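Anyone who works on ribosomes would expect a ribosomal protein to travel with its subunit. But split ribosomes by removing magnesium with EDTA, and their RNA loosens too, shedding some proteins. A true component now looks like an outsider. Staying attached under one treatment, you see, is no promise of staying attached under another.

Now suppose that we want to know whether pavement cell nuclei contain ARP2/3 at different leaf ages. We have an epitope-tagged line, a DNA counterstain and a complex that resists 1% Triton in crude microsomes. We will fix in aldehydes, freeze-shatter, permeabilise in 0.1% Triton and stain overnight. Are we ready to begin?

Triton is our EDTA, added for one purpose and capable of more. ARP2/3 is the protein we trust because it held on elsewhere. And whereas a gradient keeps the released protein in another fraction, our washes go down the sink. We might call a nucleus empty after emptying it ourselves.

Indeed, ARP2/3 can wash out of aldehyde-fixed leaf cells despite its behaviour in microsomes. Presumably aldehydes catch it incompletely, though how much escapes is unknown. Don't count on saponin, which is untested. Tie the complex down with the crosslinker MBS, at 400 µM for twenty minutes beforehand and 200 µM throughout the hour in aldehydes, including 0.05% Triton in each bath. After that, go ahead with your 0.1% Triton.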